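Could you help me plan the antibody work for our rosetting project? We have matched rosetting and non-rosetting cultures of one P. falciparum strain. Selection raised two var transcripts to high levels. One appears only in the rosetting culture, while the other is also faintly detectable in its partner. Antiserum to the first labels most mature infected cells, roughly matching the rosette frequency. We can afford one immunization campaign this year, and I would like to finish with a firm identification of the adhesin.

What catches my eye is that a second transcript is abundant even though the first product already covers most of the cells. Either the second comes from a small subpopulation, or some cells make both. In the latter case, enriching for rosettes would carry along a variant with no part in adhesion, and it could be the very one you have stained. Being absent from the partner culture proves no function, and faint expression there rules none out. Put both variants into your single campaign.

Begin by annotating their heads, purely to set expectations. Rosetting is likelier with DBLα1.5, 1.6 or 1.8 joined to CIDRβ, γ or δ, whereas DBLα2-CIDRα1.1 hints at EPCR binding. Some DBLα1.2-CIDRα1.5b and DBLα2-CIDRα1.8 variants rosette too.

Next, produce four proteins, namely the NTS-DBLα and the neighboring CIDR of each variant. Other domains can wait. Assay their attachment to uninfected red cells by flow cytometry, beginning with 100 µg/ml for one hour on ice. Run established rosetting and non-rosetting NTS-DBLα proteins beside them.

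Immunize with all four. Titrate each anti-NTS-DBLα IgG on rosettes from 0.1 to 100 µg/ml for one hour at 37°C, with an irrelevant variant's IgG as the control.

Then label both cultures with each antibody. Adding two positive fractions and subtracting one gives the minimum share recognized by both. Overlap could mean cross-reactivity, so check it with anti-CIDR staining, cross-adsorption and two-color labeling. Evidence for dual display is sparse, and one variant per cell remains the norm.

Name the adhesin only when it is on the surface, its domain binds and its antibody breaks rosettes. A true adhesin's antibody occasionally fails to block, so suspect a passenger when both functional tests fail. Should nothing bind, verify folding and move to further domains. Consider other protein families if rosetting withstands five minutes in 5 µg/ml trypsin.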